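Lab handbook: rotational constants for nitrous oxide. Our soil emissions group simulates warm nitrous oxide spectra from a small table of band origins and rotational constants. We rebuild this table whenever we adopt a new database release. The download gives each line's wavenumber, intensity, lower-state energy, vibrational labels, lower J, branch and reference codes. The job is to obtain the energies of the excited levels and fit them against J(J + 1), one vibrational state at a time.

1. Obtain the parent list named by the reference codes, because P/Q/R labels can be wrong even when positions, intensities and lower states are right.
2. Pair lines by exact lower-state assignment, wavenumber (within 0.005 cm⁻¹) and intensity (within twofold). Omit branch, upper J and upper parity, since these are being tested.
3. Where labels disagree, adopt the allowed upper level whose trusted energy equals E″ + ν. Keep the originals for tracing.
4. Only then group and fit, because a wrong branch puts a correct energy at the wrong J.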